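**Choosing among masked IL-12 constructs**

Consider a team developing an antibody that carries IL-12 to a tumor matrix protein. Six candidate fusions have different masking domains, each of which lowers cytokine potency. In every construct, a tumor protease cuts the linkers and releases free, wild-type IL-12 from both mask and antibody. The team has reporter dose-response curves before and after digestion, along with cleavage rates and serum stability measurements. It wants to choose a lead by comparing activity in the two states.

Rank these constructs by the usual ratio, EC50(intact) / EC50(cleaved), and favor a large value combined with full recovery of activity. Confirm that digestion is complete, and compare each digested sample with wild-type IL-12 on the same plate. Include a protease-only control. Among the best performers, choose one that remains intact in serum and is cut efficiently by the intended enzyme.

A different selection criterion is needed when a permanently weakened cytokine must regain activity by being held on the responding cell. In that design, the antibody appears to substitute for lost attachment. A mutant that still binds cells through its complete receptor may gain little, however weak its signal, so candidates are first screened for loss of cell binding.

Here, the active product is free, wild-type IL-12. Its activity returns through cleavage, and it engages its receptor without assistance. The antibody serves only to concentrate the precursor in the tissue. There is consequently no binding defect for an anchor to repair, and the existing curves measure the property on which the choice depends.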